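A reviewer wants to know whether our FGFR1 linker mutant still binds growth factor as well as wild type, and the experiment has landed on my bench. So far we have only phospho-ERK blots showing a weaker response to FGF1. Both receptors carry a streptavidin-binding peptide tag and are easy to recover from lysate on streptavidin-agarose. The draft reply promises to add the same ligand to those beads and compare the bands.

I should change that promise to FGF2. Although less basic, FGF1 can cling to streptavidin-agarose itself, so matching bands might only reflect matching amounts of resin. I will use 5 µg FGF2 per sample, wash in buffer containing 0.3% Nonidet P-40 and then in PBS, and process ligand plus empty beads alongside. With so little evidence on how general this behavior is, that control has to come out much weaker than wild type in my hands. Then I can send the reviewer background-subtracted binding per captured receptor.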